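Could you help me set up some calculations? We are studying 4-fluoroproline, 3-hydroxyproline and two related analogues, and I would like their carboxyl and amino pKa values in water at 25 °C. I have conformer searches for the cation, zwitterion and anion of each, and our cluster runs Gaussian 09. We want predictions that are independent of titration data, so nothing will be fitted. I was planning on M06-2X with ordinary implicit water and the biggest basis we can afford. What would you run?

I would use a moderate basis and choose D-PCM with escaped-charge compensation. Your zwitterions and anions have electron density outside the solvent cavity, which different PCM formulations handle differently. Ordinary IEF-PCM with UAKS radii can leave you about two pKa units high. Compensated D-PCM should trim the typical error by half a unit to a full unit.

Start by optimizing the best conformer of every state with IEF-PCM/6-31+G*, and save the thermal corrections. Include water, hydronium and hydroxide, plus proline and a few other familiar amino acids as controls.

Next, give every species this single-point route:

`M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`

After the geometry, supply this PCM section:

```
Radii=UAKS
Alpha=1.2
Surface=SES
ICOMP=4
```

Read the first output before submitting the rest. Look for cavitation, dispersion and repulsion terms and, above all, the charge compensation. Leaving it out costs roughly a unit, which erases the benefit.

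Keep that cavity exactly, as changing it can move predictions by many units. Your biggest basis would probably push the values upward and make them worse. Use the computed water and hydronium energies too, since the model's proton solvation differs from experiment by several kcal/mol and mixing sources may undo error cancellation.

Add the thermal terms to the single-point free energies. For both the cation-to-zwitterion and zwitterion-to-anion steps, find ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol at 298 K, with everything at 1 M. Your answer is pKa = ΔG/1.364 − 1.74.

Finally, see whether water autoionization gives about 15–16 through pKw = ΔG/1.364 − 3.48, which is normal here although experiment gives 14. Examine the controls' signed errors separately for carboxyl and amino groups, expecting misses of roughly one and two units respectively. The recipe has not been independently validated, so those controls are your best guide, and small differences between your analogues deserve caution.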